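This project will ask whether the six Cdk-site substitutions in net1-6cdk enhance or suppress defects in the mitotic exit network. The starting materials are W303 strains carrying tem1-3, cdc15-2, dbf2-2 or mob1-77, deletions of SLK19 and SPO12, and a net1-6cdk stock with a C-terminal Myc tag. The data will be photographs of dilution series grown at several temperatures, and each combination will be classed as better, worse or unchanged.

Primary allele. All classifications will rest on untagged net1-6cdk. In W303 this allele suppresses all four mutants, whereas a TEV-9Myc version is briefly reported to worsen cdc15-2 and dbf2-2. The cause may be the tag, alone or with the substitutions, or a hidden strain difference. Using only the available stock could therefore give the wrong direction.

Construction. We will transfer the substitutions alone to native NET1 in our background by delitto perfetto and confirm them by sequencing.

Validation. In synchronized cells at 25°C, spindle elongation should begin before Cdc14 leaves the nucleolus, with release about 10–12 minutes behind wild type. Tagged versions also block early release, so this check will not qualify the tagged stock as a replacement.

Background. W303 carries a dominant suppressor of mob1-77 that can enter from either parent and mimic rescue. We will remove it by backcrossing the non-suppressing allele into the strains at least five times.

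Growth assay. We will cross the rebuilt allele to each mutant, grow cultures at 23°C, and spot tenfold dilutions of doubles beside singles. Temperatures will include ones where the heat-sensitive parent still grows, to reveal enhancement, and ones where it fails, to reveal suppression.

Comparison of versions. Tagged double mutants in the same background will share those plates. Where the versions agree, the tag is not deciding the interaction. Where they differ, we will add a tagged wild type and independent isolates to separate the possible causes.

Controls. The slk19Δ and spo12Δ strains will serve as enhancement controls, since they worsen cdc15-2 and dbf2-2 and are lethal with tem1-3. They will not stand in for the phosphosite allele, and any of these mutations may have effects beyond early Cdc14 release.

Decision. Each combination will be classed by comparing the untagged double mutant with its single mutants. Tagged results will be reported separately under their full genotypes.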